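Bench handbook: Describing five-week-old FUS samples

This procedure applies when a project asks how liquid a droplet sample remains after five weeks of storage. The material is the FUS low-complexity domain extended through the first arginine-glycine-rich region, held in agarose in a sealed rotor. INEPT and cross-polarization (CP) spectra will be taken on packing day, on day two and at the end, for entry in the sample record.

Dividing final INEPT by fresh INEPT could return a “liquid fraction” above 100% for a sample containing solid. These droplets give stronger, narrower INEPT lines after weeks of aging, even as CP shows rigid material. The outcome varies by laboratory, so confirm it for each sample.

1. Freeze a packing-day aliquot, because you may need an unaged comparison.
2. Match settings, use an intensity reference and weigh the rotor at all three sessions, so that drift and drying are not mistaken for aging.
3. Integrate the peaks, as narrowing inflates their heights.
4. Plot the two signals separately, because neither predicts the other. Use about 10% session error for CP and your own estimate for INEPT. If INEPT has not risen beyond error, accept its trend.
5. If it has risen, run the final rotor contents and the aliquot on a peptide-resolving gel, since cleavage is one possible source. New fragments call for a repeat with protease inhibitors and sterile handling. Intact protein at constant weight lets you log the rise as a feature of aging.
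6. Uncalibrated spectra give no liquid fraction, so enter the two relative signal changes in the record.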